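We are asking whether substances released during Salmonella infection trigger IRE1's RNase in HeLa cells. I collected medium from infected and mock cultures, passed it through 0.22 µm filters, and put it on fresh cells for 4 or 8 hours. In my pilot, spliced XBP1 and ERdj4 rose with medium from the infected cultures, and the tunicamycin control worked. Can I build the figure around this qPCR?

Yes, splicing is the right assay here. It can mislead when a flat result comes from infected cells, which may lose the ligase RTCB while IRE1 continues to signal. Your filter removes the bacteria, so the cells you measure are uninfected, and the spliced product shows that they can complete ligation. You do not need a phosphorylation time course to answer this question.

1. Repeat both time points with at least three independently prepared batches of medium, each with its mock counterpart.
2. Normalise spliced XBP1 to stable reference genes, and divide by the value for mock medium at the same time. Show total XBP1 as well.
3. Keep tunicamycin as the positive control, and present ERdj4 as a consequence of splicing.
4. Treat some recipient wells with IRE1 siRNA or 25 µM 4µ8C, alongside control siRNA or vehicle.

Responses vary among labs, so let those repeats confirm your pilot. If the increase recurs and disappears when IRE1 is blocked, report that the medium activates the IRE1 RNase.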